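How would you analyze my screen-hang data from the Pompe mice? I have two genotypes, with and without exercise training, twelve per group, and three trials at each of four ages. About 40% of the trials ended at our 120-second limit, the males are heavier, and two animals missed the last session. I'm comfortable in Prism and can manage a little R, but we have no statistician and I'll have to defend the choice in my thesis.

I would use a mixed-effects Cox model in R, treating each fall as an event and each 120-second trial as censored, meaning the mouse could hang at least that long. With 40% at the limit, ANOVA would treat those as true fall times and distort group differences.

1. Make one row per trial, with mouse, genotype, training, sex, weight, age, trial, time and fell (1 for a fall, 0 for reaching the limit). Make age a factor.

2. Keep the two incomplete animals, since the model uses their earlier sessions. If they missed testing because of disease, report that and check whether assigning them very short final times changes the conclusion.

3. Load the coxme package and run: `fit <- coxme(Surv(time, fell) ~ genotype * training + genotype * age + sex + trial + (1 | mouse/age), data = d)`. The random effects account for repeated trials and sessions in the same animal. If the first session preceded training, code everyone as untrained for that session.

4. Make genotype by training your main test if the question is whether exercise affects Pompe mice differently. Use emmeans for trained versus untrained within each genotype, reporting hazard ratios with 95% confidence intervals. A ratio of 0.5 means half the risk of falling at any moment.

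5. Refit with weight as a secondary analysis. Sex already covers much of the difference, and adjusting for weight could remove part of a real training effect.

6. Plot Kaplan-Meier curves by group and age in Prism, and check proportional hazards with cox.zph on the equivalent coxph model. If controls almost never fall, estimates will be unstable, so test training within the Pompe mice alone.

If hazards are clearly not proportional, analyze fell versus held on with mixed logistic regression (glmer in lme4), which is also defensible but discards timing.

For the thesis, you could write: "Latency to fall was analyzed by mixed-effects Cox regression because observations were right-censored at 120 seconds and repeated within animals."

If Pompe mice match controls at any age, report similar hang time without concluding that strength is normal, even with a narrow interval. Weak mice may stay on by keeping still, hooking their hind paws and wrapping their tails, so check any videos for that.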